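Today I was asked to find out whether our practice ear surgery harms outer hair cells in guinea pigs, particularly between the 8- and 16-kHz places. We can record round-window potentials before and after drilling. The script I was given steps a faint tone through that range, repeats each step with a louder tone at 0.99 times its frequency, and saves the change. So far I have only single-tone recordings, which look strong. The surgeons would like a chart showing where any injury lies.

The ratio of 0.99 is what catches my eye. It puts the suppressing tone on the faint probe's traveling-wave peak, where adjacent cells are driven at very different phases. Their currents mostly cancel at the electrode, so even a healthy ear could give a difference too near the noise for me to see it fall.

In chinchillas at 4 kHz, that difference should be around 18 dB below the whole response. At a ratio near 2.1, the suppressed cells lie basal to the probe's peak and add almost in phase, so it is around 8 dB down. The evidence is slim and does not cover guinea pigs or drilling. I will check both ratios at several closely spaced frequencies in intact ears.

My main edit is to step the suppressor from 8 to 16 kHz, with the probe following from about 3.8 to 7.6 kHz. If I merely raised the suppressor and kept the old probes, I would be testing places from about 17 to 34 kHz.

I will begin with a 30 dB SPL probe and a 55 dB SPL suppressor through separate speakers. Much stronger suppression might disguise reduced amplification. The script must save the complex difference at the probe frequency, R = response(probe) − response(both).

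Next comes time. If R is D dB down and noise is independent, each condition needs 2 × 10^(D/10) times the single-tone averages for equal quality. That means about 13-fold at 8 dB and 125-fold at 18 dB. I will substitute my own pilot values.

Before drilling, I will record twice, use half the difference as noise, and keep points at least 6 dB above it that repeat within about 5 dB. If I later add probes below 2 kHz, I must look for steep phase slopes suggesting neural pickup.

The surgeons' chart will show the change in R against suppressor frequency. I will trust a dip once another fixed ratio and compound action potential thresholds put it in the same place.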